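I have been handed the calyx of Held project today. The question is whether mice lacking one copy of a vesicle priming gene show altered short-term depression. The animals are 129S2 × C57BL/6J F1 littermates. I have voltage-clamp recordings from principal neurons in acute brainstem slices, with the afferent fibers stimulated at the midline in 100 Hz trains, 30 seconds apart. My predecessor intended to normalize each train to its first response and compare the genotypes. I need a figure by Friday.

The background makes me pause. In living mice, these hybrids fire rapidly without any sound, which probably leaves the calyx depressed before a stimulus arrives. Little additional depression then shows, and a genotype difference can be masked. For a sound-evoked experiment, I would want young adult C57BL/6J mice and a separate comparison of cells firing below about 20 Hz.

But these are slices. That ongoing firing is driven from the cochlea, which is no longer connected, so the afferents are essentially silent until stimulated. Thirty seconds between trains also allows ample recovery. The first EPSC therefore comes from a rested synapse and is a sound reference. I have no reason to change strains or sort cells by spontaneous rate.

I will follow my predecessor's plan. After the usual series resistance checks, I will divide the mean of the last few EPSCs by the first and average repeated trains within each cell. Then I will compare genotypes using all acceptable cells, accounting for cells that came from the same mouse.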